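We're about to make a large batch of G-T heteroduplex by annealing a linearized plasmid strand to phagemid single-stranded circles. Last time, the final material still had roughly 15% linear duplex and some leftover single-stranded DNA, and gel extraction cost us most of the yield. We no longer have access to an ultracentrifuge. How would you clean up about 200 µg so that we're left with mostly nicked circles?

I'd digest the linear DNA with an ATP-dependent nuclease, such as Plasmid-Safe or exonuclease V, which largely spares nicked circles. Avoid T5 exonuclease and exonuclease III, which attack nicks.

1. Exchange into digestion buffer with 1 mM ATP, and test 1 µg portions at roughly 1, 3 and 10 units for an hour at 37°C.
2. Scale up the lowest dose that clears the linear band, then stop with EDTA.
3. If single-stranded circles remain, adjust to 1 M NaCl and pass over BND cellulose, which retains them while duplex flows through.
4. Phenol-extract, ethanol-precipitate and check on a gel.

If you can't get BND cellulose, capture the circles on streptavidin beads with a complementary biotinylated oligonucleotide. Keep the starting duplex free of random nicks, since gapped products get lost during cleanup.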